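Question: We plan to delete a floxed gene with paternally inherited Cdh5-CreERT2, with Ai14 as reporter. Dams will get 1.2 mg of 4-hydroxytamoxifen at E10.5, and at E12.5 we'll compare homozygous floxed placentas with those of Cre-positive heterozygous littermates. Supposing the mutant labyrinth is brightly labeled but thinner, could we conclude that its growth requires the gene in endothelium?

Best answer: Drug or Cre toxicity is the usual objection, but your controls share both exposures.

My concern is that the driver alone tells you which cells were altered. Specificity established in some tissues can fail in others, and the intended cells then get credit for their neighbors' behavior. People reprogramming stromal cells from rat fat into myelin-forming cells face this too: the starting cells already carry several supposed identity markers, so conversion is overcounted.

Your overlooked cells are trophoblast, which probably expresses Cdh5 and certainly inherits paternal alleles. You could be calling a trophoblast defect endothelial.

Expect tdTomato in sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, bordering maternal blood, as well as in fetal endothelium and around 70% of hematopoietic progenitors. MCT4-positive layer II is unlabeled, so checking only that layer would wrongly clear trophoblast. Examine both layers by confocal microscopy, with Endomucin on adjacent sections. Then test for loss of your gene in trophoblast directly, because Ai14 recombines readily and doesn't prove deletion of another allele. Until then, report a phenotype that could involve endothelium, its blood progeny or trophoblast.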